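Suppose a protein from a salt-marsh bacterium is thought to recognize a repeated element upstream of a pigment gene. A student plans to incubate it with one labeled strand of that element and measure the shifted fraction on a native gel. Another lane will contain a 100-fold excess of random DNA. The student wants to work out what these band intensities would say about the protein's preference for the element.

Assume equilibrium, independent sites and trace probe. With free protein P and probe dissociation constant Kd, mass action gives a bound fraction f = P/(Kd + P).

Add competitor sites at concentration N with dissociation constant Kn. Assuming most remain empty, they hold P × N/Kn of protein. Total protein is therefore T = P(1 + N/Kn), and substitution gives

f = T/[T + Kd(1 + N/Kn)].

The band fades once N/Kn is large enough, even when Kn greatly exceeds Kd. A vanished band thus cannot establish equal affinities, and it says nothing about the other strand.

In vitro, the viral protein U94 loses its shift to random DNA yet shows clear strand and sequence preference by surface plasmon resonance. This model is only one possible explanation, since low salt and long incubation may permit real nonspecific binding. For a bacterial protein, that behavior is a reason to check.

Setting N to zero lets each Kd be measured directly, by a careful gel titration or on a sensor as follows.

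1. Prepare both strands, the duplex and scrambled controls matched for length and composition. Also vary repeat number at constant length.
2. Immobilize each biotinylated DNA at about 60 response units.
3. In buffer with 0.1 M NaCl, inject a blank and twofold protein steps from 50 to 800 nM, allowing three minutes for association and ten for dissociation. Adjust the range to bracket each Kd.
4. Taking response as proportional to occupancy, fit plateaus to R = Rmax × P/(Kd + P). Otherwise, inject longer or fit the kinetics.
5. Run any tag alone and, if available, a binding-site mutant.
6. Divide each scrambled DNA's apparent Kd by its repeat partner's, and compare the two strands likewise. Undetectable binding supplies a lower bound.

If the assays conflict, label each strand and titrate identical and scrambled competitors from 1- to 100-fold at subsaturating protein, with and without 0.1 M NaCl. Much weaker scrambled competition indicates a preference in that buffer.

The student should judge preference from the affinity ratios and take the original shift as evidence of DNA binding.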